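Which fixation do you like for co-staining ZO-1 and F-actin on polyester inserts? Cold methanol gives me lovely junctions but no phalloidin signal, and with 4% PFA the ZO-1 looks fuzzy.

I'd use a short, lighter PFA fixation followed by Triton. Methanol disrupts the F-actin structure that phalloidin binds, while heavy crosslinking can mask ZO-1 and retains the cytoplasmic pool that blurs the junctions.

1. Rinse with warm PBS containing calcium and magnesium, so the junctions stay closed.
2. Fix both sides of the insert in 2% methanol-free formaldehyde for 10 minutes at room temperature. Formalin usually contains methanol, so avoid it.
3. Quench with 50 mM ammonium chloride in PBS for 10 minutes and rinse.
4. Permeabilise with 0.2% Triton X-100 for 10 minutes, then block in 3% BSA for 30 to 60 minutes.
5. Incubate with the ZO-1 antibody overnight at 4 °C and wash three times.
6. Add the secondary with fluorescent phalloidin, typically 100 to 200 nM, for an hour. If the phalloidin stock is in methanol, you can dry down the aliquot first.
7. Wash, cut out the membrane and mount it cells up, directly under a number 1.5 coverslip. Image within a few days, as phalloidin gradually dissociates.

If ZO-1 is still hazy, pre-extract with 0.1 to 0.2% Triton in a cytoskeleton buffer for one to two minutes on ice before fixing. This removes soluble ZO-1 and often sharpens the borders considerably, but it's a poor choice if you want to measure redistribution to the cytoplasm.

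Another good option is to follow the PFA with three to five minutes in acetone at −20 °C instead of Triton, which usually preserves phalloidin binding. Cut the membrane out first and use a glass dish, because acetone attacks polystyrene. If your antibody really only works after methanol, keep that fixation and use a methanol-compatible anti-actin antibody, accepting more diffuse background.

Cut one fixed insert into pieces to compare permeabilisation methods, notching each for orientation. Take z-stacks at about 0.3 µm steps too, since ZO-1 occupies a thin apical band and looks fuzzy just outside it.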